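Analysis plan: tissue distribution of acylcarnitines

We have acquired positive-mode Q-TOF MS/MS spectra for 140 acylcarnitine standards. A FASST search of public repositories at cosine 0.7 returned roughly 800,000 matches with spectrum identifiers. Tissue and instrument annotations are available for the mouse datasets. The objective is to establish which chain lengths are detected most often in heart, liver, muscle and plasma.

Every match will be rescored against its raw spectrum before any tissue is counted. Acylcarnitines share a few strong fragments, and the simplified spectra used by the index may omit the peaks that contradict an assignment. Counts could be inflated severalfold, which viewing selected mirror plots would not repair.

We will retrieve originals by identifier and exclude unavailable scans. With unfiltered peaks paired one-to-one within 0.02 Da, the score will be Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are identically scaled intensities. The numerator will use pairs, and the denominator will use every peak. Acceptance will initially require a value above 0.7 and three matched ions or more, with marginal and sparse spectra inspected manually.

Retention will be reported per standard, because unequal losses could distort the chain-length comparison. A search against established libraries will give a lower bound on ambiguity from isomers and other structures.

Only then will we count samples per tissue, comparing patterns before and after rescoring and across instruments. Detections will be labeled putative, and nondetections will not be read as absence.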